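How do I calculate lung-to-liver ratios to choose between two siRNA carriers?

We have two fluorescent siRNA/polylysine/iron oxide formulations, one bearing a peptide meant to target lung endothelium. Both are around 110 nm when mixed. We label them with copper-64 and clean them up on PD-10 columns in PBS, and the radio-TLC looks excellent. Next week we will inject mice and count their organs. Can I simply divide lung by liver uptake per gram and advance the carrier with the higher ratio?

The arithmetic is fine, but filter both preparations before injecting. Desalting electrostatic complexes into PBS can itself create micron-scale clumps, possibly through resin contact and weakened charge repulsion. Clumps can stick in lung capillaries, so your winner could just be the carrier that aggregates more. TLC cannot warn you, because copper on a clump still counts as bound.

Do this for each carrier:

1. Equilibrate the column with about 25 mL PBS, load the reaction, and collect PBS fractions of about 0.2 mL.
2. Read radioactivity and fluorescence. Combine the richest fractions where the peaks overlap, about 1 mL altogether.
3. Push that pool through a sterile 0.22 µm PVDF syringe filter. This is the step that matters most, and you should keep roughly four fifths of the material.
4. Measure activity per milliliter in the filtrate, and read its concentration from a calibration curve of the same particles. It may be twentyfold weaker than your stock.
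5. Use volume = dose per kilogram × body mass ÷ filtrate concentration. Make sure the volume is permitted and holds enough activity to count.
6. Run TLC on the radioactive batch, inject, and calculate your ratios as planned.

Beforehand, do a practice run with nonradioactive copper, taking dynamic light scattering readings after labeling, desalting and filtering. You want a single final population with a polydispersity index under about 0.3. On an agarose gel, the filtrate should release free siRNA only when heparin is added.

Keep chelator loading to the lowest that labels efficiently. An excess can enlarge particles to around 200 nm, where this filter becomes unsuitable.

Support for this comes from one particle platform, and the benefit to organ uptake is inferred from the improved size. Verify recovery and cargo retention separately for your two carriers.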